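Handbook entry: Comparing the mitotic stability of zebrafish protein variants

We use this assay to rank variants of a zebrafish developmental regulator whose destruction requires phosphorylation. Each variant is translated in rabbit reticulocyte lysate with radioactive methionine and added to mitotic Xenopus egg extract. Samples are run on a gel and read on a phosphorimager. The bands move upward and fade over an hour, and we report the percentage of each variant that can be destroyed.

Compare each variant with a phosphatase-treated portion of itself before ranking it. Lysate kinases can phosphorylate a protein during translation. If moderate phosphorylation triggers destruction but heavy phosphorylation protects, this head start lets more molecules escape, and the variant looks too stable.

1. While translation runs, equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5, so they are ready.
2. Split each finished reaction. Keep one portion untreated as the reference.
3. Incubate another with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating the beads until the protein collapses to its fastest band. Soluble enzyme would carry over and disturb the extract. A third portion with plain beads controls for heating and adsorption.
4. Spin every portion through a column to remove beads and free methionine. Lysate kinases pass through, so keep the lysate fraction constant.
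5. Add 2 µL of each, with similar radioactivity, to 18 µL of the same extract at 25°C. Take 2 µL samples from time zero to about an hour. Include interphase and proteasome-inhibited reactions to check that loss requires mitosis and the proteasome.
6. Run the inputs side by side to reveal any starting shift. Confirm that shifts reflect phosphorylation by treating immunoprecipitated protein with lambda phosphatase.
7. Divide the summed signal of all forms by that sum at time zero, so that shifting is not counted as loss. Compare final levels as well as rates.
8. Repeat across extracts, which vary, using one lysate lot. Fix calcium and EGTA, since even a little calcium can speed degradation.

If treated protein reaches the top band later and disappears more completely, rank the variants using treated substrate. If the portions agree, drop the treatment. The evidence for this bias comes from one transcription factor, so let your own comparison decide.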